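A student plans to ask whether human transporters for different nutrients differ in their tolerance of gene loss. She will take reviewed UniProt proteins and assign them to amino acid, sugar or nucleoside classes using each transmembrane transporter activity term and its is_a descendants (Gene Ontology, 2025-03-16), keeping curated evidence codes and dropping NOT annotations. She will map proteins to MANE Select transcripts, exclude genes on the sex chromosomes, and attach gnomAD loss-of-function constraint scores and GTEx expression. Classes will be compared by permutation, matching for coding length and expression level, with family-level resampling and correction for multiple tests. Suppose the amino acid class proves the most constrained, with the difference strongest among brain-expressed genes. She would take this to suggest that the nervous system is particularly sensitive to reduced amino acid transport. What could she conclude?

Several familiar sources of bias are already handled. Longer genes give more informative constraint scores and highly expressed genes tend to be more constrained, but she matches for both. Excluding sex chromosomes avoids hemizygous selection, and family resampling limits the influence of close paralogues. The scores mainly reflect selection against losing one copy, which suits a question about reduced transport.

The less secure assumption is that the three classes differ only in the nutrient carried. Following is_a links imports everything the ontology places below a term. My concern is that, in this release, the amino acid branch may include glutamate-gated receptor activity, and thus the GRIN, GRIA and GRIK genes. I cannot confirm those links without the file. These proteins bind glutamate but conduct cations, so they are not amino acid carriers. Curated evidence codes would not remove them, because their receptor annotations are correct and the error would lie in the parent link.

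Such genes could produce her entire result. Many are brain-specific and extremely intolerant of loss, and the sugar and nucleoside classes have no comparable contingent. Matching for length and expression would not equalize synaptic function, and resampling would keep drawing on the same misclassified families. The stronger difference in brain is therefore just what contamination predicts. Even true carriers such as SLC1A2 and SLC6A1 raise a related problem, since their constraint probably reflects neurotransmitter clearance more than nutrient supply.

For now, she could conclude only that the ontology-defined set is more constrained, and I think the risk of misreading that as transport sensitivity is high. I would make two changes. First, inspect each gene and the term path that admitted it, remove receptors and other proteins that do not carry the substrate, and rerun the comparison. Second, analyse neurotransmitter carriers separately. If the brain-weighted difference survives among the remaining transporters, her interpretation becomes a reasonable suggestion, although constraint alone cannot identify the tissue responsible.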